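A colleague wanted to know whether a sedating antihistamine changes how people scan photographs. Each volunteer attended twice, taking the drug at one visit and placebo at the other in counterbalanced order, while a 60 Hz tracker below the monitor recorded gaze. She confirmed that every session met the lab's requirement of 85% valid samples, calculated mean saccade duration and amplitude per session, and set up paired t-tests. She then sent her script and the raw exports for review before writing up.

The pairing handles stable differences between volunteers, but the same person may be tracked less well on the drug. Drooping eyelids hide the pupil, and at 60 Hz a saccade occupies only about three samples. One missing sample can cut it short or get it discarded, with long saccades most at risk. The t-tests could therefore credit the drug with a change in the recording. This remains possible when most sessions are over 99% valid, because the few gaps may coincide with saccades.

I would ask for these revisions.

1. Calculate `100 * invalid samples / all samples` over each session's analyzed viewing time.
2. Compare that percentage between visits with a signed-rank test, as the data are paired, and plot both outcomes against it.
3. For each outcome, fit `outcome ~ treatment + visit + age + sex + (1 | volunteer)`. The random intercept is needed because everyone contributes two rows.
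4. Fit it again with `+ percent_invalid` as a continuous term. This is the essential revision. It applies even if the drug causes the gaps, because a saccade shortened by a hidden pupil is still mismeasured.
5. Present both treatment estimates and the loss slope with confidence intervals. Say whether the treatment estimate moved toward zero or merely became less precise.
6. Confirm that drug and placebo sessions cover a shared range of loss, without which the model cannot separate the two influences. If a few sessions drive the slope, refit without them or use `log(1 + percent_invalid)`.

If the effect persists, she can describe it as robust to data loss. If it fades, she should write that it cannot be distinguished from tracking quality. That would not show that the drug does nothing, since the drowsiest volunteers may have both the most gaps and the largest real changes.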